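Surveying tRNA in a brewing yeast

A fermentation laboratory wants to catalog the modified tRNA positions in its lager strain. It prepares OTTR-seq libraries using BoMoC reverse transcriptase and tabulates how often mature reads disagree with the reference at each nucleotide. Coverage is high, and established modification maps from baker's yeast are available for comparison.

Let the reference nucleotide determine the threshold. Begin with **mismatch rates above 10% for G or C and above 5% for A or U**. Also require significance (adjusted p < 0.05) against that nucleotide's 75th-percentile rate, and label weaker significant positions moderate-confidence.

A shared 5% threshold is risky because G/C background in such libraries can exceed it, and abundant reads make that noise statistically significant.

These starting values come from archaea. To recalibrate them, plot rates by nucleotide at positions the baker's yeast maps show as unmodified, raising any threshold that background commonly exceeds.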